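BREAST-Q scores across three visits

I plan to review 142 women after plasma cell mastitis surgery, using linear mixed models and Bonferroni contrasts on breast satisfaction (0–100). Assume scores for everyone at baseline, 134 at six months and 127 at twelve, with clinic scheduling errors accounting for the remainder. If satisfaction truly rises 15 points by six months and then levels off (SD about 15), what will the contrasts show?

The contrasts should show gains of about 15 points from baseline to both six and twelve months, with little difference between the two later visits. Assuming a moderate correlation between each woman's scores, each contrast has a standard error of roughly 1.3 points, so the gains are more than ten standard errors from zero.

Missing scores could distort this if women stayed away because they were dissatisfied. Here the gaps come from scheduling errors, which should be unrelated to satisfaction, and the mixed model uses every available score without bias under those conditions. Only 15 of 142 women, about 11%, are missing at twelve months. Even if they scored 10 points lower than predicted, that mean would shift by only about one point.

The straightforward reading holds. Expect both baseline contrasts to have Bonferroni-adjusted p values below 0.001, with confidence intervals extending roughly 3 points either side of the estimate. The six-to-twelve-month contrast should be near zero and very probably nonsignificant, consistent with an early improvement that is maintained.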